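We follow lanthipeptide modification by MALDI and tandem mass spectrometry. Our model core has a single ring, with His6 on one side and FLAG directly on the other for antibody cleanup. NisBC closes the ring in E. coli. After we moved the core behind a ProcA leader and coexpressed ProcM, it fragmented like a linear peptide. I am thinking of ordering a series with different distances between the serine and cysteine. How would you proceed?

Hold the spacing constant for now and change the purification handle. Although you use FLAG only for cleanup, ProcM meets it as a cluster of charged residues beside the site it must modify. That can prevent cyclization of a core that NisBC accepts, and every member of your spacing series would inherit the same obstacle.

Substitute the more neutral HA for FLAG. Express the old and new precursors with and without ProcM, and purify all four through His6 so that the handling matches. Look first for dehydration, a loss of 18 Da per site. Then fragment the products, because ring closure adds no further mass change. Suppressed fragmentation between the ring-forming residues supports a thioether.

If only the HA peptide forms a ring, keep your spacing and adopt that tag. If both remain linear, verify that ProcM dehydrates one of its natural precursors before you redesign anything. The basis for choosing HA is slim, and whether FLAG hinders dehydration or closure is unresolved, so examine both steps in your spectra.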